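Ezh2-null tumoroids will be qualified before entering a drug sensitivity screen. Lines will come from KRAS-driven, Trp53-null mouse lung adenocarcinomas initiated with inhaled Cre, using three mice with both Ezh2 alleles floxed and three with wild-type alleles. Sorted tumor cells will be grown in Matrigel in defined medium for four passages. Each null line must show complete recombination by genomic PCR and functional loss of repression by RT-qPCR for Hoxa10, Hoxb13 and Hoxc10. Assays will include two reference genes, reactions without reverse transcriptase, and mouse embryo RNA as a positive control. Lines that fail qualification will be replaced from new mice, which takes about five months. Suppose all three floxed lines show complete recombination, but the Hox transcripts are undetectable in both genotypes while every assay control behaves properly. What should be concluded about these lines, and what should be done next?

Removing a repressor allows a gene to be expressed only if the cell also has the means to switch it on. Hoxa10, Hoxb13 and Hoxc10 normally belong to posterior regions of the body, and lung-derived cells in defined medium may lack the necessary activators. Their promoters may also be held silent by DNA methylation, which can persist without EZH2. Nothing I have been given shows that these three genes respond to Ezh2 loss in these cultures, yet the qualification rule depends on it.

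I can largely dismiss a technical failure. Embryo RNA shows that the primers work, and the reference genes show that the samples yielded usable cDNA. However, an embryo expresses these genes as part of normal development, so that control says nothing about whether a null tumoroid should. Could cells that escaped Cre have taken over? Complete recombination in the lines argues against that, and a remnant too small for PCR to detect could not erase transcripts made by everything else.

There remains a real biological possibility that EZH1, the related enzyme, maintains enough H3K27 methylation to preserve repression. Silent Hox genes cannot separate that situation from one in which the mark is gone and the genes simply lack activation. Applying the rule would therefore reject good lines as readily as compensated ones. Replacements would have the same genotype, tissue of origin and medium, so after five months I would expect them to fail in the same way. What I need for qualification is evidence that the enzyme and most of its product are gone, and an immunoblot can supply that within days. It will not tell me why these particular genes are silent. A blot sums methylation over the whole genome, so the total could fall steeply while a small set of promoters, including the Hox clusters, kept enough to stay repressed. Settling that would take a measurement at those loci, which the screen does not require.

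I conclude that these are very probably true Ezh2 nulls that were given an unsuitable functional test. I would keep all three, drop the Hox criterion, and blot them beside the wild-type lines at the same passage for EZH2 and for H3K27me3 normalized to total H3. Some residual methylation would be compatible with EZH1 activity and should not disqualify a line. Those lacking EZH2 and showing a marked overall fall in the mark should enter the screen, and nothing so far calls for new mice.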